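Dear colleague,

To learn whether bacteria turn extra messenger RNA into extra protein, people measure both after a treatment. If they harvest within a doubling or two, the protein increase can seem to be missing, possibly because the untreated cells are still stocked with that protein from their overnight growth.

Similarly, C57BL/6J mice that watch others get a tone and a shock pick up that fear more easily, but less so if housed alone from the previous day. No one knows why. Each result depends on a period that the experimenter might consider mere storage.

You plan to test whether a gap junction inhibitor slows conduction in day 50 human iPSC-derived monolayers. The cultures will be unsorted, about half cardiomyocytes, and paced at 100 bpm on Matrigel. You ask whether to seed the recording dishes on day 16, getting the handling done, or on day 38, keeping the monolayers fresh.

You too are choosing where living things spend the time before a test. Your original wells stand in for the overnight culture and the cage. Here the known consequence, still unexplained, is that cells dissociated after about day 20 tend to reconnect badly. You might credit your inhibitor with the resulting conduction block. The bacteriologist can wait for growth to dilute the problem away, but your twelve days of recovery are unlikely to rescue you.

Please take day 16. How old the cells are when separated matters even with the recording day fixed. Stay within days 12–18, after coordinated beating begins, and use the same day for vehicle and inhibitor groups. Always leave at least 10 days before mapping. In your case, let them spend all 34 in the recording dishes.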